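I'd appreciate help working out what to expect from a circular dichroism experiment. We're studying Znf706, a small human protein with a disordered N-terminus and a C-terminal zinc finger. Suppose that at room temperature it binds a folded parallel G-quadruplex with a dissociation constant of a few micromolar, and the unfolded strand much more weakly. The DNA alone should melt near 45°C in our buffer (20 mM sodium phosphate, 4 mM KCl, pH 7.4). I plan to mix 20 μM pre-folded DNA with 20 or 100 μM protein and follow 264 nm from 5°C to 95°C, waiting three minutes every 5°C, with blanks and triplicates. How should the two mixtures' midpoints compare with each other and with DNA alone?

Melting-shift assays grew up around small ligands that survive heating and contribute little at the monitored wavelength, so I need to ask whether this protein behaves similarly.

Could it stop binding before the DNA melts? It would have to lose nearly all its preference for the quadruplex by about 45°C. The disordered region has no cooperative fold to lose, and zinc-loaded fingers are generally fairly heat tolerant. Affinity may weaken, but even a tenfold loss leaves substantial binding at 100 μM protein. Unfolding at higher temperatures could trim the larger shift, but is unlikely to erase it.

Could the protein distort the signal? Its backbone CD lies mostly below 250 nm, and its contribution at 264 nm should be small beside a parallel quadruplex and removable with protein blanks.

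Preferential binding should therefore stabilise the fold. Assuming one site and an unfolding enthalpy of roughly 45 kcal/mol, I estimate a shift of about 4.5°C times ln(1 + free protein/Kd). At the midpoint, free protein is roughly 12 or 90 μM. A Kd of 3 μM gives shifts near 7 and 15°C, while 30 μM gives about 2 and 6°C. Stabilisation keeps growing beyond saturation because excess protein continues to favour the folded state.

I expect the highest midpoint with 100 μM protein, then 20 μM, then DNA alone. My rough estimates are 51–60°C, 47–52°C and 45°C respectively, with the equimolar mixture possibly showing a broader transition.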